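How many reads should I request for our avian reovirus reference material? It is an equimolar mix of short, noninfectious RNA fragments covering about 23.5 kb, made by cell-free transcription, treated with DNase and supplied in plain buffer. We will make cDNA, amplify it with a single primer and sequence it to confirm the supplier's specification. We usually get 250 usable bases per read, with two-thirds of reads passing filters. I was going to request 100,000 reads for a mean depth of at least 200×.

A library's reads come from whatever nucleic acid enters the preparation and gets copied. When avian reovirus comes from chicken cell lysate, much of that material belongs to the host. Even after Capto Core 700 and reovirus-targeted amplification, field isolates typically yield just 1–5% viral reads, so those samples need host rRNA depletion before reverse transcription.

Your fragments were transcribed without cells and supplied in buffer. There is no chicken rRNA to remove, so go ahead as you planned.

Use the ordinary coverage calculation, dividing the bases you need by the usable bases per raw read. That is 200 × 23,500 / (250 × 2/3), or about 28,000 reads, when essentially everything is on target. Your request for 100,000 leaves comfortable room for primer artifacts and uneven pooling.

Trim the adapters and amplification primer, map the reads to the supplier's reference, and look at each fragment separately. Amplification can favor some fragments over others, so confirm that each is well covered before you sign off on the lot.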